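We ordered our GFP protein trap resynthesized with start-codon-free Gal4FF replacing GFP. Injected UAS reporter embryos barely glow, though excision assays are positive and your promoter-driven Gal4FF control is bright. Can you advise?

My best bet is that Gal4FF is too weak in this design. Without its own start codon, it is made as a fusion at the trapped gene's level, probably with reduced activity, so a small screen could yield no lines. The bright control only shows that abundant, unfused Gal4FF works, while excision shows that the transposase is active.

First check the spliced reading frame for shifts or stops, and whether the original GFP had its own start codon. If all is well, replace Gal4FF with start-codon-free Gal4-VP16, which is unlikely to be toxic at these levels. Inject both versions side by side, using about 25 pg each of plasmid and transposase mRNA, and image at three days with identical settings. Expect fluorescent cells in nearly all Gal4-VP16 embryos. Hold off raising founders until you see them, then keep the brightest 20 to 30%.

If that stays dim or proves toxic, a 2A peptide before Gal4FF might help by freeing it from the fusion, but check it against Gal4-VP16 the same way.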